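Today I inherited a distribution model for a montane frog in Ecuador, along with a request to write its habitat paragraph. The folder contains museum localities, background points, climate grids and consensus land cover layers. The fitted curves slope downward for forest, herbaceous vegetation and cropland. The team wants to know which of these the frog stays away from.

I cannot call any of this avoidance yet. These scores blend cover with agreement among source maps, so frogs living where the maps conflict would seem to shun everything. I will map the highest class score in each pixel, using every land class, modelled or not, and omitting open water. Then I will see whether suitable areas coincide with low maxima, and whether frog localities score below background points. If so, my paragraph will say that suitability is greatest where land cover is uncertain, leaving avoidance and edge use unresolved.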